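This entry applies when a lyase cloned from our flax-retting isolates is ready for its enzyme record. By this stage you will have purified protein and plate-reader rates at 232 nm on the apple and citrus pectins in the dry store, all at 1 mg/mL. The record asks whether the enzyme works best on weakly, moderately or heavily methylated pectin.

Most people would enter the fastest pectin's category, but that ranking also reflects chain length and concentration.

1. Measure each product's methylation and run size-exclusion chromatography, because length can predict activity better than methylation does.
2. Choose similarly long pectins near 0, 55 and 80% methylation, so that size cannot explain their differences.
3. Assay from 0.01 to 2 mg/mL and fit v = Vmax·S/(Km + S), because methylation often mainly moves Km.
4. Record Km, Vmax/Km and the concentrations where the preference holds, because it may disappear or flip elsewhere.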